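Dear colleague,

Staining for CD3 is meant to identify T cells so that they can be excluded from natural killer cell counts. But killer cells cultured with activated T cells acquire CD3 by contact, and are then discarded under the wrong identity.

Plant biologists meet similar trouble when mapping gene activity with mCherry targeted to the endoplasmic reticulum. Some protein stays free and slips into adjacent root cells, which glow without needing to express it. Neither label guarantees its original source is there.

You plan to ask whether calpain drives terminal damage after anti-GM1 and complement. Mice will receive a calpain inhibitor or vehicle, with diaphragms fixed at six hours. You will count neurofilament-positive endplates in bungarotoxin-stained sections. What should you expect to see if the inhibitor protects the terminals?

You too are letting a durable molecule vouch for its owner, which overstates the owner's presence. Neurofilament corresponds to CD3 or mCherry, and the intact terminal to their source. Yours needn't move: it can break up where it lies and still stain. Both groups could therefore look preserved, and you would wrongly dismiss calpain.

Like the botanists, examine the pattern. Set criteria using pilot tissue, then choose at least 100 endplates per mouse by bungarotoxin. Score them blind as continuous, fragmented or absent. Your primary outcome should be the percentage that are continuous, with fragmented terminals counted as injured. Protection should raise that percentage.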